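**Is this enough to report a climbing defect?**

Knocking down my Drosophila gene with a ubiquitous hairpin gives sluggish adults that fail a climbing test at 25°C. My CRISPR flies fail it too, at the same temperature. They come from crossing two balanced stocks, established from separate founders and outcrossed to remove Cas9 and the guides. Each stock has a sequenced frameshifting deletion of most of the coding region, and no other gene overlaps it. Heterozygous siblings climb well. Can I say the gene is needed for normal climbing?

**Best answer:** People usually argue that RNAi and CRISPR agree, which can fail with somatic CRISPR because both treatments may sicken flies through separate side effects. That situation calls for germline nulls and, if those are healthy, testing the reagents in them. Your CRISPR flies, though, already are germline nulls. They carry two independent deletions, contain no active reagent, and show the defect themselves. So yes, report the requirement. Lead with the trans-heterozygotes against their siblings, present the RNAi as support, and add a rescue if you can.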